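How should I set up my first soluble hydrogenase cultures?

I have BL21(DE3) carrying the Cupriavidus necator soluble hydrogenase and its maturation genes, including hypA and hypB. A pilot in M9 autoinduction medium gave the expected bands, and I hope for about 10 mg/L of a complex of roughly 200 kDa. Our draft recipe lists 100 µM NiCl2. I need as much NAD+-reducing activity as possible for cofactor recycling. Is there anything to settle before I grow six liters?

The usual approach is to add plenty of nickel because BL21 imports it poorly, but that can cost you activity. For your enzyme in this medium, some nickel is essential, yet 1 µM suffices even without a permease, and 25–100 µM adds nothing or lowers activity. The IPTG-induced regulatory hydrogenase, however, can improve up to 100 µM even with a permease. Labs' results are mixed for unknown reasons, so check your own strain.

1. Estimate demand by dividing yield in mg/L by mass in kDa. Yours is 10/200, or 0.05 µM nickel, a lower bound because uptake is incomplete.

2. Prepare M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Keep autoinduction, since IPTG may give you inactive enzyme.

3. Most importantly, grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, recording growth.

4. Incubate at 22–25°C for 36–40 hours. Sample several times, because a few extra hours can cost most of the activity as subunits separate.

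5. Lyse under argon with 50 mM succinate. Measure H2-dependent NAD+ reduction, including 5 µM NADH to remove the lag.

6. Calculate U/mg as (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).

7. Scale up with the lowest dose that reaches maximum activity.

Good extracts give about 2–3 U/mg. If yours fall far short, review induction, harvest and lysis along with nickel.

For more activity, co-express the permease HoxN1 and expect a two- to threefold gain. Start that strain at 1 µM too, since 25–100 µM then harms both growth and activity. Extra nickel can partly make up for missing HypA and HypB, but it won't give you the permease's benefit.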